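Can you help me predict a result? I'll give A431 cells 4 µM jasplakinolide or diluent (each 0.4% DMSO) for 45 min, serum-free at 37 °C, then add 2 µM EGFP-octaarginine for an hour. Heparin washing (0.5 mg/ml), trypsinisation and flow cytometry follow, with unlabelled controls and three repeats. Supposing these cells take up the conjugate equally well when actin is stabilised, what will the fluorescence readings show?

I picture the cells spending 45 minutes without serum while jasplakinolide enters and stabilises their actin. They will probably retract and form actin aggregates, but most should stay intact over this period. The drug binds tightly, so its effect should persist through the following hour as the conjugate binds their surface and is internalised.

They also experience 0.4% DMSO, which could in principle alter membranes or endocytosis. However, appreciable permeabilisation generally takes several percent or more, and both groups receive the same exposure. It would need a substantial interaction with jasplakinolide to distort the comparison, which I think unlikely.

Once inside, some EGFP reaches acidic compartments and dims. A large change in trafficking could make equal uptake look unequal, but with continuous loading for only an hour, I would expect this to be a modest effect. Heparin and trypsin then strip most surface conjugate, and both groups round up in suspension. The cytometer collects light from each whole cell, so altered shape or clustered vesicles matter little. Cells lost during washing reduce the event count without directly reducing fluorescence per cell.

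Given equal uptake, I expect largely overlapping fluorescence histograms for treated and diluent cells, both clearly above the unlabelled controls. Background-subtracted median fluorescence in intact single cells should be about 100% of the diluent value, within ordinary experimental variation, even if scatter shifts somewhat.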